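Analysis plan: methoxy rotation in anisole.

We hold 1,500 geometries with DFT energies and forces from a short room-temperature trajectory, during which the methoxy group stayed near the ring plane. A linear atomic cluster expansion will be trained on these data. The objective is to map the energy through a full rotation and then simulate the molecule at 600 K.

The decisive choice is the energy reference, because the rotation passes through unsampled geometries. Mean-centering would make separated atoms as stable as anisole and could replace the barrier with a spurious well, even with every bond intact. Its slightly better test error will therefore not count in its favor.

1. We will calculate ground-spin-state energies E0 for isolated C, H and O with the trajectory's DFT settings.
2. One-body terms will be frozen at these values. Forces will be fitted jointly with E_total − Σ N_Z E0(Z), where N_Z counts each element's atoms, without centering or an intercept.
3. The many-body basis will have an inner cutoff, with low-degree pair functions supplying repulsion.
4. A derivative-based smoothness penalty will be tuned against validation errors and DFT torsion and stretch scans reaching beyond the sampled range.
5. Acceptance will rest on fresh scans and DFT recalculation of snapshots from the model's own 600 K dynamics.

The reference's benefit at high temperature is only inferred from limited scan evidence. If snapshot errors are too large, we will add hotter training geometries.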